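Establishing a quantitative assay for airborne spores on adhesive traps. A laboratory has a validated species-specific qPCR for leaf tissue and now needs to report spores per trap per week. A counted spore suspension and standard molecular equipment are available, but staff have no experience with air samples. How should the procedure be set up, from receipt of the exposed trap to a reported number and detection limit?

Calibrate the assay with counted spores dried onto the same adhesive and taken through the whole extraction. This converts Cq directly to spores while accounting for recovery and target copy number.

On receipt, log exposure dates and freeze traps dry at −20 °C. Cut a fixed area into small pieces and bead-beat them directly with a soil DNA kit, starting with two 45 second runs at 6 m/s. Avoid soaking them in acetone or ethanol and extracting the dried residue, which can lose the whole signal, at least with PCR sealing film. Add unrelated control DNA to the lysis buffer, elute in 50 µL, and test 5 µL in triplicate. Include field blanks, extraction blanks, no-template controls and a spiked trap in each batch. Retest at 1:10 if the control DNA is over a cycle late.

Adhesives differ, so first check that yours survives beating and that spiked pieces give about the same Cq as directly pipetted spores. If it sheds clumps, try gentler beating or another adhesive. For calibration, extract three replicates at each tenfold step from 10 to 100,000 spores and regress Cq on log spore number. Also spike dusty, target-free traps to check recovery, and sequence a few field positives, because air contains relatives that leaf validation may have missed.

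The detection limit is the lowest load detected in 95% of extractions, confirmed with about 20 spiked pieces. The quantification limit is the lowest with acceptable precision, commonly a coefficient of variation below 35%.

Report spore equivalents per trap per week by correcting for extra dilution, dividing by the fraction of trap extracted, and multiplying by seven over the days exposed. Scale both limits likewise, and report negatives as below detection.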